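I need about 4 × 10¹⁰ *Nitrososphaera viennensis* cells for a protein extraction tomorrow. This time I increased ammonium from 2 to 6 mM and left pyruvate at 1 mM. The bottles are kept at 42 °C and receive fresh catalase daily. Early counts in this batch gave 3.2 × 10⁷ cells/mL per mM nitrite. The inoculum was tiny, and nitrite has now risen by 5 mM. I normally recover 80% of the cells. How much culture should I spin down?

Most people would multiply the nitrite formed by the early yield, and that is the right approach for your bottles.

That calculation becomes misleading when pyruvate is the culture's only means of removing peroxide. In that case it is gradually spent, and unless it is scaled to about half the ammonium, cells may stop multiplying while nitrite continues upward. Your daily catalase breaks down peroxide independently, so the unchanged pyruvate gives you no reason to discount the estimate or alter the medium.

Your density is about 5 × 3.2 × 10⁷, or 1.6 × 10⁸ cells/mL. With 80% recovery, each milliliter should contribute roughly 1.28 × 10⁸ cells to the pellet. Dividing 4 × 10¹⁰ by that figure gives about 313 mL.

Spin down 350 mL to leave some room for ordinary counting and pipetting error. Mix the bottles well before measuring out the volume, and read nitrite again in the morning so that your recorded cell number includes any overnight growth.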